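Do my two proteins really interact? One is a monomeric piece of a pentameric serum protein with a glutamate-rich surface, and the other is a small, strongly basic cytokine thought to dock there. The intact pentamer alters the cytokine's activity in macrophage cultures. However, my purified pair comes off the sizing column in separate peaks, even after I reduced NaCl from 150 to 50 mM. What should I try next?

Charge-driven partners that work in culture can separate on a column at just 10 mM NaCl, because salt screens their attraction during dilution. Your result therefore leaves binding open.

Repeat with both proteins dialyzed into a running buffer of 5 mM NaCl and 20 mM HEPES, pH 7.2, checking solubility first. Let spare cytokine stick to the resin, and judge co-elution on gels against each protein alone. Low salt can create artifacts, so seek confirmation by native mass spectrometry near 5 mM ammonium acetate. Evidence for these thresholds is sparse, so raise salt gradually to find yours.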